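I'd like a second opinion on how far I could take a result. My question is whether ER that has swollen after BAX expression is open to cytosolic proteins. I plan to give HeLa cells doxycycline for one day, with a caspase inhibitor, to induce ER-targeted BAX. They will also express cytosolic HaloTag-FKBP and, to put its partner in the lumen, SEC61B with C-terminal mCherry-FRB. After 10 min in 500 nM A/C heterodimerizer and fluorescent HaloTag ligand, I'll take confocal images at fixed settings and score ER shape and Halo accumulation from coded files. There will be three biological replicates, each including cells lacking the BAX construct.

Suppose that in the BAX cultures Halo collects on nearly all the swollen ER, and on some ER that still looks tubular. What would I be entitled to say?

HaloTag-FKBP is about 45 kDa and cannot cross intact ER membrane, so trapping it on luminal FRB requires an opening large enough for a protein. That depends on FRB really being inside, which is worth a thought because SEC61B is tail-anchored and you have added a large domain to its tail. However, if enough FRB faced the cytosol to explain the signal, Halo would coat the ER in essentially every expressing cell, whatever its shape and with or without BAX. Having only some tubular ER labelled fits that poorly, and your cells lacking BAX test it directly.

With Halo remaining diffuse in those controls, you can say that after BAX induction nearly all swollen ER is accessible to a cytosolic protein of about 45 kDa. You can also say that accessibility extends to some ER without visible swelling. That is consistent with permeabilization preceding swelling, although a single time point does not establish the order. So yes, the swollen ER has become open to cytosolic protein.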